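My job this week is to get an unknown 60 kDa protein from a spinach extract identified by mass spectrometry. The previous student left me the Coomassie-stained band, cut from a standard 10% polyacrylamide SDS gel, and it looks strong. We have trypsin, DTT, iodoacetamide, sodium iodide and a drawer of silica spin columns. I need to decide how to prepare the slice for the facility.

Would this need reductant before melting? That matters when agarose is heated in iodide and its protein is captured on silica, where it can resist elution unless about 1% thiol was added beforehand. My slice is ordinary polyacrylamide, which will not dissolve that way, so there will be no melting and no silica column to lose it on. A routine in-gel digest is right. I will dice and destain the band, reduce and alkylate as usual, digest with trypsin overnight, then extract and desalt the peptides for submission.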